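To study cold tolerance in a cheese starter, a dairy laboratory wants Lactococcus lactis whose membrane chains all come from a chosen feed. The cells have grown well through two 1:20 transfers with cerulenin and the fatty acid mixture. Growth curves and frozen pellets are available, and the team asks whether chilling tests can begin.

Native content equals inherited chains plus chains made since feeding began. Two transfers reduce the first term to (1/20)², or 0.25%, but leave the second unknown. The total can therefore be much higher.

Measure it by GC/MS of fatty acid methyl esters at each transfer, starting with those pellets. Keep a parallel cerulenin culture without fatty acids, where growth signals failed inhibition. Begin chilling only when native species meet your tolerance. Bacillus subtilis can need five to eight transfers to clear and adapt, but that thinly supported range may not fit Lactococcus.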